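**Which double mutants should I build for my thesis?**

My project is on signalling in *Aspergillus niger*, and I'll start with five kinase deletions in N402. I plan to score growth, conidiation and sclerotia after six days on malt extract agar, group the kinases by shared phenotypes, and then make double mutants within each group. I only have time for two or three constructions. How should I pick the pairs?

**Best answer**

Before grouping anything, move the sclerotium assay onto separate plates of malt extract agar containing 1% (v/v) Triton X-100. N402 produces sclerotia all around its colonies there. On your planned plates, the parent and all five mutants could score zero, so you might discard the very kinases that share a defect.

Keep plain plates for growth and conidiation. Stick with malt extract as the assay base, because hands-on experience is that Triton doesn't work in minimal or complete medium.

Spread a matched 25–100 conidia per plate, incubate at 30°C, and record colony size and sclerotia per colony on days 6 and 14. Put N402 on the same batch in each of about three independent runs. If it doesn't respond, try potato dextrose or oatmeal agar with 1% Triton before ranking anything.

A kinase mutant could simply be sensitive to detergent, so leave poorly growing strains unclassified for this trait. Then prioritise pairs that grow adequately and repeatedly differ from N402 in Triton-induced sclerotium formation, using your growth and conidiation results to break ties.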